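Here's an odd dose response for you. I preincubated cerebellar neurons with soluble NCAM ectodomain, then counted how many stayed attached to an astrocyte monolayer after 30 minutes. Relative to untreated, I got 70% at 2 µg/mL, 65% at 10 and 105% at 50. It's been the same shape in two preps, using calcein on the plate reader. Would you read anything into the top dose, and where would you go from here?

It's worth following up, but my first suspicion is neuronal clumping at 50 µg/mL, which a plate reader would score as restored adhesion.

1. Image the wells before and after washing, including neurons on blocked plastic. If you see clusters, score single cells separately and preincubate at lower density.

2. Aggregated NCAM could bridge cells, particularly as an Fc fusion. Compare your stock with hard-spun or freshly gel-filtered protein. Restored inhibition would implicate aggregates.

3. The top dose also carries the most storage buffer, so match that across wells and include a tag-matched control protein.

Repeat at 0, 0.5, 2, 10, 25, 50 and 100 µg/mL, normalising each well to its prewash fluorescence. If single cells still rebound with clean protein, NCAM bridging or signalling becomes plausible, and I'd try a blocking Fab.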